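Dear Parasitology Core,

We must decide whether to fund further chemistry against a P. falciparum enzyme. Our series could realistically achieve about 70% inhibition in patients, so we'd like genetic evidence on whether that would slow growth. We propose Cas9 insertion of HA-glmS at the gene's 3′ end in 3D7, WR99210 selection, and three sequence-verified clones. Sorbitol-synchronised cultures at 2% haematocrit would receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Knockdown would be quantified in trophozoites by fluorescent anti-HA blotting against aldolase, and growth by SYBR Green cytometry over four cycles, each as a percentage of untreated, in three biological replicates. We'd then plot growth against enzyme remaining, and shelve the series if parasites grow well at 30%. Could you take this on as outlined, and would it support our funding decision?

Let's imagine we shelve the series, with clean clones and tidy blots, and the enzyme later proves to be a good target. Somehow, the point we labelled 30% would have represented more enzyme than a drug would leave working. Where could that happen?

Glucosamine toxicity is an unlikely culprit, because parental 3D7 would reveal it, and it would make growth look worse. The ribozyme might never achieve 70% knockdown, but we would see that on the blot and withhold judgement. Leftover protein could sustain early growth, although four cycles should dilute it, and trophozoites are a reasonable stage to measure unless the enzyme acts mainly elsewhere.

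That leaves what we call 100%. Our reference is the untreated, edited clone, whereas the drug will meet parasites with native enzyme levels. Inserting HA-glmS changes both the protein's tail and the transcript's 3′ end, which can shift abundance before any glucosamine is added. Sequencing cannot show this, and 3D7 has no HA, so the blot cannot compare the two. Normal growth would not reassure us either, since surplus enzyme may be harmless.

As a rough illustration, if editing doubles expression, our 30% is really 60% of native, and healthy growth could make us abandon a useful series. If editing halves it, we are really at 15%. Healthy growth would then justify shelving, but a defect could persuade us to fund chemistry that cannot deliver enough inhibition. A decrease seems more likely than an increase, but either matters when the decision rests on a numerical threshold.

We should take this on with one addition: measure the enzyme in untreated clones against stage-matched 3D7, using targeted mass spectrometry of shared peptides, and rescale the curve to native abundance. We cannot say beforehand whether the baseline will shift, but the risk is credible enough to check. Provided the corrected curve reaches 30%, we can be reasonably confident that it will support your funding decision.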